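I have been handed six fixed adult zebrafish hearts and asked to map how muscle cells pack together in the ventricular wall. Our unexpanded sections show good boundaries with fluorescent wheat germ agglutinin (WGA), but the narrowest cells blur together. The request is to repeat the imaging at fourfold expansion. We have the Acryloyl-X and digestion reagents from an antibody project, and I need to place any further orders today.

What will actually hold the lectin in the gel? Acryloyl-X needs amines, and WGA is short of lysines. Our success with antibodies therefore tells me little, and neither do those good unexpanded boundaries. I should expect much of the lectin to escape.

I want the pattern carried by something with anchors of its own, so I am ordering biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore.

After gentle permeabilization, I will try the lectin at 10 µg/mL overnight, wash well, and give the streptavidin a night at 15 µg/mL. That incubation has to come before the gel is cast, since the streptavidin must join the growing polymer. My buffers must contain no free biotin. Then I wash, treat with Acryloyl-X, gel and digest. Once the protease is rinsed away, the fluorophore goes in at 1 µM overnight, followed by washing and expansion.

These doses are unvalidated, and the approach, which has worked in mouse brain, has a mixed record elsewhere. Spare sections from one heart will test it against fluorescent WGA and a no-lectin blank.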